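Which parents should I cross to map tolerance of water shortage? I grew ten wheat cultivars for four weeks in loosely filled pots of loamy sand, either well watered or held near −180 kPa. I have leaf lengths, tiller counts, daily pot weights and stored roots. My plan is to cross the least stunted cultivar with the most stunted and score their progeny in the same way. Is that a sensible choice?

Best answer: Find out what separates those parents first, or you may spend years mapping the response to hard soil. Even loose loamy sand can strengthen from about 0.3 to 1 MPa as it dries to −200 kPa. Around 0.75 MPa shortens wheat leaves and reduces tillering despite plentiful water.

Push a penetrometer with a 2 mm, 30° cone into wet and dry pots. Compare your stored roots too, provided nitrate supply was equal. Thicker roots in dry pots suggest impedance, since water stress alone tends to leave them unchanged or thinner.

Then grow the candidates in sand columns standing in nutrient solution, with the water table 30 cm down. Put about 17 kg on a 14 cm surface disc, and give controls foam dummies. Compare each cultivar's stressed-to-control leaf length ratio with its pot ratio.

If the same extremes emerge, your cross may mainly map impedance sensitivity. The evidence for this explanation is indirect and limited to young wheat, so run the comparison before committing. Until then, your parents differ only in demonstrated sensitivity to soil drying.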